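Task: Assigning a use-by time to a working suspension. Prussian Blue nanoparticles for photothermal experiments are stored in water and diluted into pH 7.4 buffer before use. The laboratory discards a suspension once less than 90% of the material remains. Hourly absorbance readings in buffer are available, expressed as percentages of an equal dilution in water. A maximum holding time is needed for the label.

Replace the reference before setting the limit. Transfer to pH 7.4 reversibly blue-shifts the band and lowers it by roughly 20% in seconds without destroying particles, so even a fresh suspension can fail when compared with water.

Prepare a new dilution in buffer at the holding temperature and read it within a minute. Follow it at constant wavelength and pH, subtracting the buffer blank. The holding time ends when 100 × current absorbance / initial absorbance in buffer reaches 90. Do not substitute a fixed correction, because the initial drop may vary between formulations.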